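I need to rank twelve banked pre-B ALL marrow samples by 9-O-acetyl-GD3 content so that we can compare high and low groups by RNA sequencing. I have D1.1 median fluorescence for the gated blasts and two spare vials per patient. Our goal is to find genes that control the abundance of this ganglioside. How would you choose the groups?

Build the groups from lipid measurements, because D1.1 fluorescence may include an unknown protein contribution that changes your ranking. This antibody detects numerous proteins in pre-B ALL, including bands at about 75 and 100 kDa, the larger attributed to sialylated nucleolin.

Use one vial to quantify the ganglioside per sorted blast by mass spectrometry, keeping the extraction free of alkali, and rank those values. Use the other for a D1.1 Western, since O-acetylated sugars on proteins can survive that procedure. Variation among patients is poorly characterized, so inspect each sample's bands before interpreting its fluorescence.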